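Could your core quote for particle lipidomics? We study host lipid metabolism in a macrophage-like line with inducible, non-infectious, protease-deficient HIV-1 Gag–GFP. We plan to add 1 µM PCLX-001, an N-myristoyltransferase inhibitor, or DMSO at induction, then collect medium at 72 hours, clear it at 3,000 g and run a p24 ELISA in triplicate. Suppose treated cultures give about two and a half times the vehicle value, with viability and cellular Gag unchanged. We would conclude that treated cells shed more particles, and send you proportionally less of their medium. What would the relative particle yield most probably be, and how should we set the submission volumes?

Gag needs its N-terminal myristate to bind the plasma membrane and bud efficiently. With the inhibitor present from induction, much of the new Gag should lack it, so I would expect fewer particles. A rise of two and a half times makes me question what the ELISA is counting.

Unchanged viability argues against wholesale lysis, and unchanged cellular Gag argues against greater expression. Triplicates make pipetting noise unlikely. None of these shows that the antigen is in particles, and a 3,000 g spin leaves soluble protein, vesicles and particles together.

A p24 ELISA works as a particle proxy when most antigen is mature capsid released from virions by detergent. Here there is no viral protease, so capsid remains within Gag–GFP. Uncleaved Gag in an assembled immature lattice can be detected poorly, because that lattice can resist mild detergent and hide epitopes. Unmyristoylated, unassembled Gag could be much more accessible. A modest amount escaping over 72 hours, through ordinary cell turnover or other routes, could then outscore a larger amount in vehicle particles. The drug could thus change both where the antigen is and the signal per molecule. Increased shedding through some host effect is possible, but it would have to overcome the loss of Gag's membrane anchor.

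My expectation is that treated cultures yield fewer particles than vehicle, possibly far fewer. I am fairly confident of the direction, but the ELISA cannot supply a number. I would not reduce the treated volume. Submit equal volumes from matched cell numbers, keeping all remaining treated medium because more may be needed. Before we finalize the quote, pellet a pilot aliquot of each through a sucrose cushion and compare Gag–GFP by denaturing immunoblot, then use that recovery to set the final input.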